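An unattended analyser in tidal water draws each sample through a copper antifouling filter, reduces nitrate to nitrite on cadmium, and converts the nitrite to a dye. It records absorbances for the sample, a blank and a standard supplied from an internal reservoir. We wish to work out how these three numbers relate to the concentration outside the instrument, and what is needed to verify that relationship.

Neglecting ambient nitrite, a standard of concentration S gives blank-corrected absorbance kS, where k is the sensitivity. A sample of concentration C gives fkC, where f is the fraction of colour yield remaining after contact with the intake. The instrument therefore reports S × fkC/(kS) = fC. Calibration cancels k but leaves f.

With copper upstream, f can fall to roughly 0.1–0.8. The inferred reason is that thiols and chloride stabilise Cu(I), which catalytically decomposes the diazonium intermediate. Clean standards lack that combination, so they give f near 1 even when drawn through the filter or spiked with Cu(II).

Finding f thus requires fresh site water and a reference without copper. An all-plastic intake reports C, so dividing paired readings isolates f:

Percentage bias = 100 × (f − 1) = 100 × (copper/plastic − 1).

Use deployment standing times, and replicate to distinguish bias from noise. Repeat across the tide, because f tends to decline as salinity rises. Since no single factor recovers C, the practical solution is a plastic intake with regular filter changes.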